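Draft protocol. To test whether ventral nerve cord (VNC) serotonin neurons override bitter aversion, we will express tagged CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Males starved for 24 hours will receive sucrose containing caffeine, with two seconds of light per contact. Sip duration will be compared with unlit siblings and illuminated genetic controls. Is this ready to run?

Comments. One gene's expression is standing in for an anatomical boundary. Such labels often extend beyond their reputation, and the intended target gets credit for whatever else they mark. The protein MPP8, used to track the silencing complex HUSH, also travels with another partner, so its signal can rise where HUSH is lost.

This tsh intersection can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. The SEL cells appear, by position, to be sugar-responsive, so a brain effect on sweetness could pass for the cord overriding bitterness. Amend as follows.

1. Image the effector with serotonin co-staining, counting both clusters in several flies.
2. Attribute longer sips to VNC, SEL and PLP cells together.
3. Credit the VNC only if the effect persists with brain expression verifiably removed.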